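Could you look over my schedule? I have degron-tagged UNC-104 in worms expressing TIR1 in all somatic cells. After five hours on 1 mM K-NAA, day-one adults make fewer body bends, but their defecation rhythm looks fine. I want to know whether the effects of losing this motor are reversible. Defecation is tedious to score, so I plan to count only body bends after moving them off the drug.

Keep scoring defecation. A normal rhythm at five hours may only mean that it responds slowly. UNC-104 could remain scarce long after transfer, allowing the rhythm to deteriorate while bending improves.

1. Start by timing the onset of each defect on continuous K-NAA, from about 1 to 24 hours. Stagger dosing so that all adults are tested at the same age. Everything else depends on this, and timings from other motors or larvae cannot substitute.
2. Quantify UNC-104 during and after each candidate pulse. Add the hours it is low on the drug to the hours it stays low afterwards. Any behaviour with a shorter delay than that total could decline.
3. Use the shortest pulse that impairs bending. Score both behaviours at removal and 24 and 48 hours later beside age-matched controls.
4. Classify each as unaffected, recovering, persistently impaired or delayed in onset.
5. Test for background degradation using undosed tagged worms with and without TIR1.

If defecation fails while UNC-104 is still reduced, do not call the damage permanent. The rhythm may simply need more motor.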